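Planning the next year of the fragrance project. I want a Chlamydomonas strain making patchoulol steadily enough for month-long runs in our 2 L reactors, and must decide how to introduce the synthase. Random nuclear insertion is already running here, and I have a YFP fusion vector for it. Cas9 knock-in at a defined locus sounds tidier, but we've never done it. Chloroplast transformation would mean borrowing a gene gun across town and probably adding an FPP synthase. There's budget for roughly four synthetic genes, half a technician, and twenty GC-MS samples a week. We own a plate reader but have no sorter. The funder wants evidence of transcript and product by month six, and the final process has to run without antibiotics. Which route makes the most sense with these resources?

Use random nuclear insertion. It already works in your lab, has produced patchoulol in published studies, and is your best chance for month six.

Order a codon-optimized patchoulol synthase with the RBCS2 first intron roughly every 500 bp, and express it as a cytosolic YFP fusion, ideally in UVM4 or UVM11. Keep the other three genes for improvements, such as a second synthase cassette or a squalene synthase knockdown.

Screen 300 to 500 colonies on the plate reader, normalizing YFP to cell density against the parent. Grow the best 15 to 20 for about a week under a 5 to 10% dodecane overlay, which captures the product, and run GC-MS against a patchoulol standard. Confirm transcript by RT-qPCR in the top five, aiming for month four.

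Silencing is the main risk. Cryopreserve those five immediately, then passage them without antibiotics for eight to twelve weeks, checking YFP weekly and product every two weeks. Integrated genes need no selection to be inherited, so choose the steadiest producer. Test the overlay in your reactors early, because sparging can emulsify it, and leave months nine to twelve for full runs.

Cas9 becomes worthwhile if every good line fades, although a defined locus can still be silenced. The chloroplast avoids silencing, but I would reserve it for a later project given the extra engineering and borrowed equipment.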